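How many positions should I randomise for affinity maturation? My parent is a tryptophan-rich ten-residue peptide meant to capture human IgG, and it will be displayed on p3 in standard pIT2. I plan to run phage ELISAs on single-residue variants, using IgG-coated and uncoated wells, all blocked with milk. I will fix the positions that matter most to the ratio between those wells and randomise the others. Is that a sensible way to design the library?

Settle the display construct before choosing positions, because all your ratios depend on it. Run the parent first and look at the milk-only wells.

pIT2 joins your peptide to p3 through a 27-residue His/myc linker, on which a selective hydrophobic peptide can bind substantially to milk-blocked wells. Your scan could then mix up changes in background with changes in IgG recognition, and you might fix the wrong residues.

If the parent sticks while non-displaying phage stay low, delete the linker by inverse PCR, leaving exactly three alanines between the unchanged peptide and p3. Detect with an anti-phage antibody, as both tags will be gone. Confirm binding on IgG beside milk-only wells, again including non-displaying phage.

This change cuts background and preserves IgG binding for one aromatic nine-residue peptide, so yours needs that confirmation. Whether length or tags cause the trouble is unsettled, but you remove both.

If the parent is clean in standard pIT2, stay there. If it becomes selective on three alanines, build both the scan and the library on that spacer.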